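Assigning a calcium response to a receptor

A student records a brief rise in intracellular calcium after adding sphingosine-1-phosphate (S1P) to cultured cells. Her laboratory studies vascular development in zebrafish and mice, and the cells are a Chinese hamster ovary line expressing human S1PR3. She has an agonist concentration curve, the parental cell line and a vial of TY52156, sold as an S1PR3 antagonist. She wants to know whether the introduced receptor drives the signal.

Selectivity labels for S1P antagonists describe their behavior at mammalian receptors, usually in cultured cells or membranes. They can mislead when the drugs are added to water containing zebrafish embryos. On limited evidence, TY52156 at 100 µM then acts on S1pr1, VPC23019 at 50 µM blocks broadly, and JTE013 at 50 µM fails to rescue S1pr2 overexpression. Embryo work therefore calls for testing which fish receptors' overexpression phenotypes a drug reverses.

This student's receptor is human, and it sits in mammalian cells directly exposed to the medium. Those are the conditions the label describes, so she can use TY52156 as an S1PR3 antagonist in the ordinary way.

She should preincubate the cells with vehicle or a dilution series spanning the reported mammalian potency, keeping the solvent constant. She then adds enough S1P to give about 80% of the maximal response and plots peak calcium against antagonist concentration. Parental cells reveal the background response. Concentration-dependent loss of the signal above that background supports S1PR3 as its source.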